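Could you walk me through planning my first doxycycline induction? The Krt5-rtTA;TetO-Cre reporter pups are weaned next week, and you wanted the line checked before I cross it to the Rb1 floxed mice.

Genotype at weaning for rtTA, Cre and the reporter, then induce at about six weeks. Aim for three or four mice carrying all three on dox, three without dox to test leak, and one or two dox-treated littermates lacking Cre for background.

Provided it matches our animal protocol, give 2 mg/mL doxycycline in 5% sucrose water for two weeks. Use foil-wrapped bottles, change them every two to three days, and weigh the mice to catch poor drinking. House untreated controls separately.

A few days after stopping, collect your target tissue plus skin, tongue, esophagus and thymus, and score the reporter alongside K5 staining. We want most basal cells labeled with dox and almost none without. Look hardest at those untreated mice, because leak would delete Rb1 before you ever induce.

TetO-Cre can leak in thymic epithelium even when the target is clean. Losing all three RB proteins there causes fatal overgrowth, though Rb1 alone may be milder. If either group's thymus is labeled, pilot the cross, watching breathing and comparing thymus weights with Cre-negative littermates.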